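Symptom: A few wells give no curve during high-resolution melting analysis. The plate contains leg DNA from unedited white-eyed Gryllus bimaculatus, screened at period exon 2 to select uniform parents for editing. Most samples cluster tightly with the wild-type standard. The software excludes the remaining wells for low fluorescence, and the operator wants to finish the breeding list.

Possible cause: The excluded animals may have no exon 2. This strain can carry a large period deletion whose homozygotes behave like engineered knockouts. More importantly, the wild-type cluster may contain many carriers. Their single intact copy produces a normal melting curve and normal sequence, and behavioral screening cannot exclude a recessive allele.

Remedy: Keep families apart and screen virgins of both sexes.

1. Amplify exons 1, 2 and 3 alongside an unlinked DNA-quality control. If everything fails, extract fresh DNA. If exons 2 and 3 repeatedly fail while the others work, suspect a homozygous deletion.

2. Map the missing region with amplicons along the gene. Sequence cDNA amplified between exons 1 and 16, where the known allele lacks exons 2–10. House affected animals separately as references.

3. Estimate the carrier fraction. Assuming autosomal inheritance and random mating, take q as the square root of the homozygote fraction and calculate 2q(1−q). Even 1% homozygotes implies 18% carriers, so a few dozen successful wells cannot clear a colony.

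4. Establish two copies in every founder, which is the decisive step. Quantitative or digital PCR for exon 2 against a single-copy autosomal reference should give about 1 in intact animals and 0.5 in carriers. Alternatively, map the breakpoints and test for the junction, or cross candidates to deletion homozygotes and look for offspring lacking exon 2. Genotyping n offspring misses a carrier with probability 0.5ⁿ, about 0.4% for eight.

5. Mate cleared animals in single pairs. Check offspring copy number and rhythms before pooling. After editing, verify that apparent homozygotes have two copies and two parents carrying the edit, since an edit opposite the deletion also looks homozygous.

Limits: The allele is documented from one colony, and its prevalence and heterozygous phenotype are unknown. Validate your carrier assay, ideally on offspring of a deletion homozygote and an intact animal.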